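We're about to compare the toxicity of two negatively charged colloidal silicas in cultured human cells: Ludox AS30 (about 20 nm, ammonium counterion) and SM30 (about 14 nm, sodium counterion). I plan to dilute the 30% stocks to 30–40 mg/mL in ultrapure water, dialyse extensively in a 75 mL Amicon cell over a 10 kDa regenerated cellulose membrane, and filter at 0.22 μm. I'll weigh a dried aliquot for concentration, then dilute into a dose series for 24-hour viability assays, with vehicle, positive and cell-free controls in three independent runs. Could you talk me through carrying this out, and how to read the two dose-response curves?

Let's begin with what dialysis changes. A 10 kDa membrane retains both particles while passing ammonium and other small solutes that could confound toxicity. Could it destabilise them? Silica's charge comes from its own surface silanols, and lowering the salt lengthens the range of repulsion, so substantial aggregation is unlikely if we stir and avoid overconcentrating. Silica dissolves to roughly 0.1 mg/mL, against our 30–40 mg/mL. Even ten saturated volume exchanges would remove only about 3% of the mass, or 1% of the diameter.

So we can proceed, washing until filtrate conductivity levels off, filtering, and then drying the aliquot to constant weight so that filter losses are accounted for. We check size by light scattering in water and exposure medium, prepare dilutions freshly, and match added water and serum throughout, since serum coats silica and reduces its toxicity. The cell-free wells reveal assay interference.

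We then normalise to vehicle and fit each curve for its half-maximal concentration. The curve further left identifies the more toxic silica per mass under these conditions, probably SM30. It has roughly 1.4 times the area per gram, so we also plot against surface area. If the curves converge, area is enough to explain the difference, while a remaining gap suggests differences in surface reactivity or delivery to cells.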